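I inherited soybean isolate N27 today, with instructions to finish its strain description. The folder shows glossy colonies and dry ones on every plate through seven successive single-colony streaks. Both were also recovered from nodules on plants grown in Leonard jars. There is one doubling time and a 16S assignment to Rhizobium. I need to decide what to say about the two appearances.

All seven streaks rely on the same assumption, that one cell started each colony. If two organisms adhere closely, I would get exactly these plates. The jars cannot settle it, since a nodule can house both. Nor can the 16S assignment, since partners may belong to one species.

My priority is therefore physical separation. I will suspend a colony in buffer plus sodium deoxycholate and vortex it flat out for five minutes. I have no established concentration, so I need several weak ones and a no-detergent tube. Both types must survive at the one I choose, or I could mistake killing for cleaning up.

After dilution plating and at least a week of incubation, I will follow several glossy and several dry colonies through subculture, BOX-PCR and separate soybean inoculations, with uninoculated controls.

If each keeps its appearance and has its own reproducible fingerprint, I owe two descriptions and two new doubling times. Matching lines that still produce both forms would favour dimorphism. Today's draft will say that purity is unresolved.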